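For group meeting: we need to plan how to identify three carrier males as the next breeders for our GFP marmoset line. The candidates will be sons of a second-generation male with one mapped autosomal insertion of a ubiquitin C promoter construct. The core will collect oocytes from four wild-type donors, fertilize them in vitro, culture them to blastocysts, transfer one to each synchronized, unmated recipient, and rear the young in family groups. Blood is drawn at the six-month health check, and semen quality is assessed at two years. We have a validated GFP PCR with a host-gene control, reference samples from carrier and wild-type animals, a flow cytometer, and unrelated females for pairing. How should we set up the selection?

We need a positive test to mean that a male carries the insertion in his own germline. With marmosets, the obvious worry about blood is chimerism, because littermates exchange blood-forming cells through fused placental circulations, and a wild-type male can test positive on his twin's cells. But we are transferring one embryo into each unmated recipient, so there is no genetically different twin to supply them. Rearing in family groups will not create that exchange either. Blood should represent each animal's own genotype.

Could a carrier be mosaic? That would matter in a founder, but these sons inherit the insertion at fertilization and should carry it throughout the body. With one mapped site, we also have no separate insertions segregating. Even if the sire had some germ cells from a twin of his own, the likely consequence would be fewer carriers, with no misclassification of his sons. The ubiquitin C promoter could be variably silenced, which makes fluorescence a weaker test of inheritance, but PCR is unaffected. Our host-gene control and reference samples already cover failed reactions and interpretation.

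The main uncertainty is yield. Assuming a hemizygous sire and normal viability, about a quarter of the young will be carrier males. Twelve surviving offspring would give three on average, though only about a 60 percent chance of at least three, while twenty would give about 90 percent. Carriage does not guarantee fertility, but the scheduled semen assessment addresses that reasonably well.

We can go ahead with the core's workflow as it stands. We will run the validated PCR on the six-month blood samples alongside the carrier and wild-type references, retain the positive males, and choose the three with the best health and semen quality at two years. Paired with the unrelated females, each should pass the insertion to about half his offspring.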